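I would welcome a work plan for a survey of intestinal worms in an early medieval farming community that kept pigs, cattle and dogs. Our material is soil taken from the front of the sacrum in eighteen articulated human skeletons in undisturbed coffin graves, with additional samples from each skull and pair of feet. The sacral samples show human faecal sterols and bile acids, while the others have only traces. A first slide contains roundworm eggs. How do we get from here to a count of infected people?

You can treat these as human gut residues and proceed with standard microscopy. Host DNA is needed for loose coprolites from places where dogs lived, because a human lipid profile alone cannot exclude a canine producer. Your soil comes from the pelvises of undisturbed human burials, where the bowel contents settled as the bodies decayed. The skeleton identifies the host, so there is no need to add host sequencing.

1. Weigh an equal subsample from each sacral, skull and foot sample, using clean tools for each.
2. Disaggregate the soil in 0.5% trisodium phosphate.
3. Wash it through stacked sieves of 300, 160 and 20 micrometres, and collect the material held on the finest mesh.
4. Concentrate that fraction by centrifugation, mount it in glycerol and examine it at 400 times magnification.
5. Identify eggs by size, shape and wall structure, and photograph examples. Divide the count by the mass of soil actually examined to obtain eggs per gram.
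6. Compare each sacral count with the skull and foot counts from the same grave. Eggs concentrated in the pelvis support an intestinal origin, whereas similar counts throughout suggest contaminated grave fill.
7. Report the number of positive individuals out of eighteen for each parasite. Treat it as a minimum for this group, since eggs decay and light infections are easily missed.

Roundworm or whipworm eggs concentrated at the sacrum can be read as infection in the usual way. Be more careful with capillariid eggs, which can pass through a person after a meal of animal liver.

If you later try parasite DNA to refine the species, retain your microscope identifications even when that test is negative. Sequencing can miss worms when eggs are sparse.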